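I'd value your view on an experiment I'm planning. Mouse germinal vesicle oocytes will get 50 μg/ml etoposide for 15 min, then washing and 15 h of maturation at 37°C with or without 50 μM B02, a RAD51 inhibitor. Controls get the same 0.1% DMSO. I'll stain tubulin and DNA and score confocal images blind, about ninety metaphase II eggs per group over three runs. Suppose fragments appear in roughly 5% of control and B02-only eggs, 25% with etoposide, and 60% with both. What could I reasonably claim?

The informative comparison is between what B02 does alone and what it does after damage. It adds nothing to your 5% baseline, so independent effects would predict about 25% with both drugs. You would instead have about 54 affected eggs out of ninety against 22 or 23, which is a substantial interaction.

DMSO can disturb oocyte spindles and chromosome behaviour, but that is mainly a concern at percent-level concentrations, and 0.1% is generally well tolerated. It is also matched across groups. Even if it caused every fragment in the controls, it would account for five percentage points and would not explain the 35-point gap between the etoposide groups.

Scoring only metaphase II eggs selects for those that finished maturation. If badly damaged oocytes arrest earlier, you will probably understate the damage. For selection to create this result, B02 would have to let many otherwise arrested oocytes through, which seems unlikely and would show in your polar body extrusion rates.

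B02 could also have effects beyond RAD51 at 50 μM. The clean B02-only group argues against general chromosome toxicity, although it cannot exclude another target that matters only after damage. That limits how firmly you name the mechanism, but RAD51 inhibition remains the likeliest explanation.

You could reasonably claim that brief etoposide exposure at the germinal vesicle stage causes chromosome fragmentation in metaphase II eggs, and that B02 during maturation markedly increases it without detectably causing fragmentation alone. This supports a role for RAD51-dependent repair in limiting the consequences of induced DNA breaks during maturation. Report maturation rates alongside, and describe repair as an inference, since you measured fragments. RAD51 depletion or an unrelated inhibitor, together with a DNA damage readout, would strengthen the mechanistic claim.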